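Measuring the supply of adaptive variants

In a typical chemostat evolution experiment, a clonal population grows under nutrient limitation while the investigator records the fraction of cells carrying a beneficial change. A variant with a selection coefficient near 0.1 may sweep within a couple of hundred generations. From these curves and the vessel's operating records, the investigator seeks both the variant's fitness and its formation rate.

Infer both by simulating the chemostat itself, including start-up, nutrient consumption, and random divisions, washouts and mutations. Train a neural posterior estimator on those simulations and apply it to each replicate.

At this selection strength, a Wright–Fisher model recovers fitness but inflates the formation rate roughly fourfold, even with effective population size matched. Its credible region excludes the true value. Neither close fits nor competition assays reveal this, because the inflated rate compensates for mistimed dynamics. The factor is thinly established, so check it by fitting Wright–Fisher to chemostat simulations with known parameters.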